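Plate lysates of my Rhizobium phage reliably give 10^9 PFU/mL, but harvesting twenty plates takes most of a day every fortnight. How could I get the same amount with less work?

I'd switch to a liquid lysate. Twenty plates probably give you 80 to 100 mL, or about 10^11 PFU, which one flask can often match with an hour of hands-on work.

- Grow 100 to 200 mL of host in a 1 L flask at 28°C and about 180 rpm. Use TY with 5 mM CaCl2, since mannitol-rich media encourage slime that clogs filters.
- Infect at an OD600 of 0.1 to 0.2 and an MOI of about 0.01, then shake until the culture clears, or overnight.
- Spin at 8,000 × g for 15 minutes and pass through a 0.45 µm PES bottle-top filter, followed by 0.22 µm for storage.

Before scaling up, try 10 mL cultures at MOIs of 0.001, 0.01 and 0.1 beside an uninfected control. Titre each at about 8 and 24 hours, even if cloudy, because rhizobial cultures can yield well without clearing. Early clearing with a low titre calls for less phage or more cells, while uninterrupted growth calls for more phage or earlier infection.

You may also be able to drop the fortnightly schedule. Many tailed phages keep for months at 4°C in the dark, so retitre an old lysate if you have one. If it has held up, a litre split between several flasks could cover three months or more. Start each batch from the same master stock to limit genetic drift.

If broth disappoints, there are two good fallbacks:

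- For titres around 10^8 PFU/mL, grow a litre and precipitate overnight at 4°C with 10% PEG 8000 and 0.5 to 1 M NaCl. Spin at 10,000 × g for 20 minutes and resuspend in 50 mL of SM buffer.
- If the phage only does well on agar, seven or eight 150 mm plates replace twenty standard ones. Flood each with 10 to 12 mL of SM, leave overnight at 4°C and pour off, with no scraping.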